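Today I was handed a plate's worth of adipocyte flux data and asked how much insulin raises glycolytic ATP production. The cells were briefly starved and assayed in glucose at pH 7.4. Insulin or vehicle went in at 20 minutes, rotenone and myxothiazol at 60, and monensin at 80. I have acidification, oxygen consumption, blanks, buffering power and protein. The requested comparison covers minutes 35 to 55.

Seeing monensin makes me wonder whether I need sugar-free wells. I would for a capacity calculated from the final acidification readings, which can include a signal that persists without sugar. My window closes before the inhibitors arrive, though, so that floor has no place here.

I will subtract blanks, divide acidification by buffering power, and remove respiratory acid at 0.95 times mitochondrial oxygen consumption, meaning the inhibitor-sensitive part. Then I will count one ATP per remaining proton, normalize to protein, and compare insulin with vehicle as usual.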